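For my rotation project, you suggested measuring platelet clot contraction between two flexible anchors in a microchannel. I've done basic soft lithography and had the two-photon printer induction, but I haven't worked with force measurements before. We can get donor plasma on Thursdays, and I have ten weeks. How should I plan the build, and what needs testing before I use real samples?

I'd cast pairs of PDMS posts from a two-photon printed master and track their bending by microscopy, so force is simply stiffness times deflection. Confirm now that Thursday's supply is fresh, citrated platelet-rich plasma, since frozen or platelet-poor plasma won't contract, and that your ethics and biosafety cover is in place.

1. In weeks 1 and 2, design and print. Start with posts 100 µm wide, 300 µm tall and 500 µm apart, giving roughly 1 µN/µm for round posts in 10:1 Sylgard 184. Include diameters from 60 to 150 µm to bracket the force, small caps to retain the clot, and clearance below the channel roof.

2. In weeks 3 and 4, get casting working. Wash, UV cure, bake and silanise the master, because resin residues inhibit PDMS curing. Demould under ethanol to reduce tearing.

3. In week 5, calibrate. Measure the posts and push on several with a force probe at the height where the clot will attach. Failing that, calculate stiffness using a modulus measured from the same PDMS batch.

4. In week 6, rehearse with 2 mg/mL fibrinogen and 1 U/mL thrombin. Check for leaks, bubbles and gel attachment, and image for an hour at 37°C, aiming for drift below 1 µm. Coat the walls with 1% Pluronic F-127 so that the posts carry the load.

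5. In weeks 7 to 9, run plasma from at least three donors. Keep it at room temperature, standardise the platelet count and use it within four hours of collection. Add about 20 mM calcium chloride and 1 U/mL thrombin immediately before loading, then image every 30 seconds for an hour. Include platelet-poor and cytochalasin D controls, which should barely contract.

6. Keep week 10 for analysis and repeats.

Have spare chips ready each Wednesday. If sealing or filling is still unreliable by week 5, use the same posts in open wells, which are easier to load and only sacrifice flow.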